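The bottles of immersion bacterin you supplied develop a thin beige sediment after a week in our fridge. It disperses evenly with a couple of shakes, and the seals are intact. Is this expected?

Yes, that's expected. A bacterin is a suspension of killed bacterial cells, which settle into a thin beige layer on standing. If it disperses evenly and the seals are intact, it's fine to use within its expiry date.

Keep the bottles at 2 to 8°C, away from the back wall of the fridge where they could freeze. Shake well just before measuring or diluting so that each bath gets the full dose, and use opened bottles within the time on the label.

Set a bottle aside and send us the batch number only if it has frozen, forms clumps that won't disperse, swells, or changes noticeably in colour or smell.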